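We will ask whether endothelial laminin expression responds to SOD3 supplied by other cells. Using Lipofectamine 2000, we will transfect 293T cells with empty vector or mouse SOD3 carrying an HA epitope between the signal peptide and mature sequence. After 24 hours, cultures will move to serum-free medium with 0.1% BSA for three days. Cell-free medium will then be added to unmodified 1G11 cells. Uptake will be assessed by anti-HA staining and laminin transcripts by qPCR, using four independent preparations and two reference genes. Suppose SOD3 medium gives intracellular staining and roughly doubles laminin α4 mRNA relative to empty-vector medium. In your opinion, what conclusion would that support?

I'll start with the protein as it is made. Could the HA tag prevent secretion or inactivate it? The signal peptide is intact, and cleavage should leave the tag on the mature N-terminus, away from the catalytic metal sites and the C-terminal heparin-binding region. Some enzyme will stay on the producer cells and be left behind, but that only lowers the dose. HA staining in recipients given cell-free medium indicates that tagged protein made the journey. A loss of activity would more readily explain a missing response than a doubling, so I don't think the tag undermines this result.

Next I wonder what travels with it. Leftover plasmid complexes could transfect the 1G11 cells, which would then make their own HA-SOD3. But the medium change removes most complexes, the remainder spend three days at 37°C, and endothelial cells generally transfect poorly. I would expect at most occasional bright cells, too few to explain widespread staining or plausibly double a population's mRNA. Lipid, BSA and nutrient depletion are shared with the empty-vector medium.

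SOD3 could also alter what the 293T cells release during those three days, so that another factor carries the signal. That is possible, although transferred SOD3 is the simpler explanation. It limits how precisely I can describe the mechanism, while the response would still originate from SOD3 expression in other cells.

I would conclude that medium from SOD3-producing cells raises laminin α4 mRNA about twofold in unmodified endothelial cells, and that those cells take up the tagged protein. This supports a paracrine effect of SOD3. It does not yet show that uptake or catalysis is required, or that more laminin protein is deposited. Anti-HA depletion of the medium would be the next step for establishing that SOD3 itself carries the signal.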